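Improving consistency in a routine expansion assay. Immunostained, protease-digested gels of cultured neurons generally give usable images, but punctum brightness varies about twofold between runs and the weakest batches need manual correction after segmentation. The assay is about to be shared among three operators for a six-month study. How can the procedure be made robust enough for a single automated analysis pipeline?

Fix the steps that control label retention, and put a reference sample in every run. Twofold variation is unsurprising in digested gels, so the assay needs tightening rather than replacing. The likeliest sources are anchoring and digestion, followed by expansion factor: a gel at 4.5x has only about half the dye concentration of one at 3.6x.

Store AcX in anhydrous DMSO as desiccated single-use aliquots at −20 °C, renew it every couple of months, and use one condition, such as 0.1 mg/ml overnight at room temperature. Digest with proteinase K at 8 U/ml in a fixed volume and at a controlled temperature. Run one time course, say 2, 4, 8 and 16 hours, and choose a time comfortably past the point where cracking stops. Replace "overnight" with actual hours. Reserve single lots of antibodies, enzyme and acrylate, make APS fresh, and standardise fixation, culture age, gel thickness and water washes. Alexa 488 and 568 survive well, whereas Alexa 647 does not.

For the reference, use coverslips from a large common batch, processed alongside the samples. Image them before gelation, after digestion and after expansion, so that a weak run can be traced to a step. Measure every gel's expansion, and image at a fixed depth and interval after expansion with locked settings. A bead slide each session will reveal microscope drift.

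In the pipeline, convert sizes to pre-expansion units, subtract local background and detect puncta relative to local noise, for example with a Laplacian of Gaussian filter. Normalise intensities to the run's reference rather than to each image, which could erase real effects. Validate against annotated bright and weak batches, then freeze the parameters and rejection limits. Failed runs should be repeated instead of corrected by hand.

Before starting, have all three operators process sister coverslips twice, and spread experimental groups across operators and runs. If weak batches persist, gain headroom with a biotinylated secondary and fluorescent streptavidin applied after digestion.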